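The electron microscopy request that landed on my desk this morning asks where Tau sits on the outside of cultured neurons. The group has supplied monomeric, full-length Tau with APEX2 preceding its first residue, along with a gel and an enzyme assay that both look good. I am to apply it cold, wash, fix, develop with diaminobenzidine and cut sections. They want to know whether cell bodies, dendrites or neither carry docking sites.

If I rushed ahead and saw unstained membranes, I might report that neurons lack docking sites when the probe was simply unable to attach. With APEX2 in front, Tau can lose detectable surface binding although its basic repeats are all present. The enzyme seems to get in the way of an N-terminal membrane contact. Neither a clean gel nor good activity would reveal that.

So I'll request Tau with APEX2 at the C-terminus, which I expect to use, plus the unfused enzyme. Before embedding anything, I'll put all three proteins on neuroblastoma cells at 50, 100, 200 and 400 nM in serum-free medium for half an hour at 4 °C. After cold washes, I'll blot lysates next to inputs and deduct the unfused enzyme's signal dose by dose. A fusion earns microscope time if that difference increases with concentration. Should both fail, I'll try plain Tau.

The mechanism is inferred and the effect is established in just one cell line, so I'll also check the chosen probe on a well of neurons.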